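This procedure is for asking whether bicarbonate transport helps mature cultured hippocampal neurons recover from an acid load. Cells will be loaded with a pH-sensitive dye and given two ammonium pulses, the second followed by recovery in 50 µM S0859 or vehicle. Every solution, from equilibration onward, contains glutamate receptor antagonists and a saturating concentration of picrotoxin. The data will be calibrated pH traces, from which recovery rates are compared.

1. Confirm that picrotoxin is in every reservoir. S0859 at this dose blocks GABA-A responses in these neurons within minutes, which confounds experiments that depend on working GABA-A receptors. Here those receptors are fully blocked throughout, so there is no GABA-A signalling left for S0859 to remove.

2. Record the first recovery in bicarbonate-buffered saline. This gives each cell its own baseline.

3. Record the second recovery in S0859 or vehicle. The vehicle coverslips account for the solvent and for any change caused by repeating the acid load.

4. Calibrate the dye and measure slopes over the same pH range, because recovery speed depends on how acidic the cell is.

5. Divide each second slope by the first and compare treatments across independent cultures. Slower recovery in the drug indicates an S0859-sensitive component, which is consistent with sodium-bicarbonate cotransport but does not identify an isoform.

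6. Proceed with the usual interpretation. This design needs no additional test with a GABA-A agonist.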